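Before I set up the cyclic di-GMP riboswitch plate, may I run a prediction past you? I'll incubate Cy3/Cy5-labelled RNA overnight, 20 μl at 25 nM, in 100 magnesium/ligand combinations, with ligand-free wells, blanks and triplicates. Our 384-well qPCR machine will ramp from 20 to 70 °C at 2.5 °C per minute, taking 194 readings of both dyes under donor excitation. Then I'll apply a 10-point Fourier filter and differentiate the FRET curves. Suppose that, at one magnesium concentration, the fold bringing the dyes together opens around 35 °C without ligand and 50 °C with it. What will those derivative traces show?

You should see one main trough in each trace of dFRET/dT, near 35 °C without ligand and near 50 °C with it. If you plot the negative derivative, these become peaks, with ligand shifting the peak about 15 °C to the right.

Let me think through the shape. While the fold is closed, the dyes are near each other and FRET is high. As it opens, FRET falls, and it falls fastest around the midpoint, so that is where the derivative is most negative. A more cooperative opening gives a narrower, deeper trough. Both midpoints lie at least 15 °C inside your range, so you should capture them comfortably.

Could the filtering blur them together or move them? You have 194 readings across 50 °C, which is one every 0.26 °C, or about every six seconds during the 20-minute ramp. Ten points therefore cover about 2.6 °C, and the filter suppresses wiggles on the scale of a few degrees. An RNA tertiary fold typically opens over roughly ten degrees or more, and your two transitions are 15 °C apart. The smoothing might round the troughs slightly, but it acts symmetrically and treats both curves alike, so their centres should stay put. Its main effect will be to tame the noise that differentiation amplifies.

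The dyes will also dim as they warm, but taking a ratio cancels part of that, and the remainder is gradual. I would expect it to give a gently sloping baseline under the troughs.

So I would set up the plate as planned and take each minimum as the apparent melting temperature. At this magnesium concentration, the move from about 35 to 50 °C is your readout of cyclic di-GMP stabilising the fold.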